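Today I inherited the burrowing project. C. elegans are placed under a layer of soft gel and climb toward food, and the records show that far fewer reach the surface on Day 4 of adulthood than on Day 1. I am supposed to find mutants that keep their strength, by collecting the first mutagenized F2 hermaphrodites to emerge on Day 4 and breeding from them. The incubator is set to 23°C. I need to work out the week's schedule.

A good climber is useless to me unless she has offspring, and at that age her own sperm will be mostly spent. My first instinct is to add males and keep FUdR out of the experiment to protect fertility. That could lose me progeny, because one day on the drug as adulthood begins, with recovery afterward, can make later matings more productive.

If I bleach on Monday morning, the worms go onto 25 µM FUdR on Wednesday morning, at 48 hours. On Thursday morning, at 72 hours, I wash them onto seeded plates with no drug. That wash cannot slip, as I have no grounds to expect a benefit from longer exposure. Burrowing falls on Sunday morning, at 144 hours. I will collect without azide and pool the early arrivals with unmutagenized Day 1 males, then pulse and select their F2.

This rests on little evidence, so wild type goes first. I will set up pulsed and unpulsed groups, mated and unmated, and score live offspring per hermaphrodite and how many breed at all. That will tell me how many climbers to keep.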